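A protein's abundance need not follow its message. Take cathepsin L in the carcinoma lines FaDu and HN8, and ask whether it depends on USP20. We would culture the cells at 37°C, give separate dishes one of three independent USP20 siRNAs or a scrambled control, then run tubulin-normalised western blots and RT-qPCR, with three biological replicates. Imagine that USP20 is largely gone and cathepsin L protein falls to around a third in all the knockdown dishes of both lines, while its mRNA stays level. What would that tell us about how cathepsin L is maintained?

With any knockdown, the first thing to weigh is whether the siRNAs are silencing something else that controls cathepsin L. For that to explain your result, three different sequences would each have to hit an unintended regulator and lower the protein by about the same amount, in both lines, without changing its message. Off-target silencing depends largely on the seed sequence, so that coincidence is very unlikely with independent siRNAs. Rescue with siRNA-resistant USP20 would add support, but the interpretation need not wait for it.

It also matters what a lysate blot sees. Cathepsin L is made as a proenzyme, matures in endosomes and lysosomes, and can be secreted. Less protein in the cells could therefore reflect slower translation, faster destruction or greater export, while loss of just the mature band could reflect altered processing. USP20 is a deubiquitinase, which makes protection from degradation a natural candidate. However, it works on the cytosolic side of membranes, whereas most cathepsin L is luminal, so it could well act through a trafficking protein. These possibilities leave the dependence intact and only limit how precisely you can name the mechanism.

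The result would tell you that USP20 maintains cellular cathepsin L post-transcriptionally in both FaDu and HN8, with roughly two thirds of the steady-state protein depending on it under these conditions. Reduced turnover is a reasonable working hypothesis, although direct deubiquitination would remain unproven. To find the step, I would run a pulse-chase that follows the pro and mature forms in both cells and medium, with and without proteasome or lysosome inhibitors. Comparing rescue by wild-type and catalytically inactive USP20 would then show whether its enzyme activity is required.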